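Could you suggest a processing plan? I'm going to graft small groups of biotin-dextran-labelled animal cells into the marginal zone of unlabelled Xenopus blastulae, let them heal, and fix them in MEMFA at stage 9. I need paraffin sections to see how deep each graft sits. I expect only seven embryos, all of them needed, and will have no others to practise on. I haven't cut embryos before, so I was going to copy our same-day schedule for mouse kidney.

Give these embryos a night in xylene. Same-day schedules keep clearing short to avoid brittleness, yet hands-on experience is that early Xenopus embryos section better after long clearing. With none to spare for a comparison, use this whole schedule, which leaves biotin-dextran detectable.

1. Fix in MEMFA for at least an hour, then hold in 70% ethanol for 24 hours.
2. Dehydrate for an hour in absolute ethanol and an hour in absolute isopropanol.
3. **Clear in pure xylene for 12–16 hours** at room temperature.
4. Infiltrate with paraffin for an hour at 65°C, embed, and cut at 8–10 μm.
5. Dewax, rehydrate, and wash in 100 mM Tris–HCl, 150 mM NaCl, pH 7.5. Incubate overnight at room temperature in streptavidin–alkaline phosphatase, 1:5,000 in that buffer.
6. Wash, then develop overnight at 4°C in the dark with 10% BM purple in 100 mM Tris–HCl, 100 mM NaCl, 50 mM MgCl₂, pH 9.5.

Put all seven into xylene at six in the evening and move them to wax at eight the next morning.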